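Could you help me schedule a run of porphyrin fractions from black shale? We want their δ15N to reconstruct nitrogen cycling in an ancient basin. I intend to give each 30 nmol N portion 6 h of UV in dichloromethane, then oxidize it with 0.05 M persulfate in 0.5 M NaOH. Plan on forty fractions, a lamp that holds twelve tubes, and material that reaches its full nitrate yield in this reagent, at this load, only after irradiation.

Your preparation is the right one. UV is wasted effort when digestion already does the job, as with pure vanadyl octaethylporphine, whose nitrogen this reagent converts almost completely unaided. For an extract, you would drop it only if irradiated and unirradiated splits matched in yield and δ15N. Your material needs irradiation for full recovery, which settles the matter.

Run four lamp batches, each with ten fractions and two procedural blanks. Take the blanks through chromatography too, and match their solvent volumes to the samples, because each mL contributes around 0.13 nmol N beyond the reagent blank.

After irradiation, evaporate to dryness under high-purity N2. Make the oxidant with 1.35 g recrystallized K2S2O8 and 2.0 g NaOH per 100 mL. Autoclave samples and blanks together, using 55 min at 120°C unless you have an established cycle. Measure nitrate and δ15N, and correct both against that batch's blanks.

Book four lamp sessions and give every fraction the full six hours.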